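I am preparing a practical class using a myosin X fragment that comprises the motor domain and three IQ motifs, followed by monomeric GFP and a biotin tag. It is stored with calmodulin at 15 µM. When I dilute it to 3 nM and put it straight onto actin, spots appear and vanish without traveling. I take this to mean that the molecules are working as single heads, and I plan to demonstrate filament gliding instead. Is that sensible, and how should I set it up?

Yes, go ahead with gliding. With full-length myosin X, it would be premature to assume that a nanomolar sample contains only single heads, because pairs formed in a concentrated stock may persist just after dilution. That requires the native coiled-coil. Your fragment ends before that region, so its stock has no such pairs to pass on, and faster loading will not produce runs.

Coat a flow cell with biotinylated BSA, block it with plain BSA, and add streptavidin, washing between additions. Attach the fragment through its biotin tag, trying several concentrations to obtain a dense lawn. Wash again, introduce actin labeled with fluorescent phalloidin, and start movement with motility buffer containing 1 mM MgATP, free calmodulin and an oxygen scavenger.

Have the students record about one frame per second and measure the displacement of smoothly moving filaments. Include a chamber without ATP, where filaments should bind and stay still. Many anchored heads can take turns propelling one filament, so this assay reveals motor activity even though no individual fragment can walk.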